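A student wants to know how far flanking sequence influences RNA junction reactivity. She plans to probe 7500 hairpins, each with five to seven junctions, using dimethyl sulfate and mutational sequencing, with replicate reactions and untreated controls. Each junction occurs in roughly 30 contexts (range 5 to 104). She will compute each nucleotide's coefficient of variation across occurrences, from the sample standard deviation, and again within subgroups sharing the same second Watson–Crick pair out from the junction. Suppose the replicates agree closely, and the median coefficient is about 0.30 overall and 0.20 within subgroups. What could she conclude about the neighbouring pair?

Let's first ask what meaningless subgroups would give us, because the sample standard deviation runs low in small samples. Splitting about 30 contexts among four Watson–Crick pairs leaves seven or eight per group. For roughly normal data, the median estimate then falls about 5% short, so 0.30 becomes roughly 0.28 or 0.29. To reach 0.20, we would need nearly all groups to have just two members. The rarest junctions will suffer, but they shouldn't set the median. Matching both flanks at once would thin the groups more, so we can confirm the baseline by shuffling pair labels within each junction, keeping group sizes fixed.

Could the pair merely stand in for other sequence features? That would require it to track them consistently across the library, which is worth checking in the design, but an effect on local stacking and fraying is the more direct explanation. Close replicates also make measurement noise an unlikely source of the spread.

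She can conclude that the neighbouring pair accounts for a substantial share of the context dependence. The coefficient falls by about a third, corresponding very roughly to half the variance. The remaining 0.20, insofar as it exceeds replicate noise, points to influences beyond that pair.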